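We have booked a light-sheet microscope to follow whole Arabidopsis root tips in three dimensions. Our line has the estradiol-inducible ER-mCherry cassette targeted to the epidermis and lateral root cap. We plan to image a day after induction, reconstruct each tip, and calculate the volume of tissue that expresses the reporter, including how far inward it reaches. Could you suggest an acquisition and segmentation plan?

Most people would threshold the red channel and add up everything above background. That risks inflating your volume. This cassette gives cells beside the source a weak nuclear and cytoplasmic halo that fades with distance. The fluorescence is in those cells, so a light sheet will collect it too.

Use a line that also has ER-targeted CFP under the same promoter. With 10 μM β-estradiol for 24 hours, CFP is detected only in source cells, although it may differ from mCherry in sensitivity. Screen before your session, since some lines induce red without visible CFP.

Acquire wild-type tips with the same illumination, exposure and orientation, and treat matching signal as background. Be aware that the meristem autofluoresces in the CFP channel and could mask faint expression.

Score individual optical sections, accepting cells with a clear ER network or perinuclear ring in any layer. If your optics cannot resolve those features, establish the boundary with thin confocal sections. Then calculate the domain by summing the volumes of cells with clear ER-localized CFP.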